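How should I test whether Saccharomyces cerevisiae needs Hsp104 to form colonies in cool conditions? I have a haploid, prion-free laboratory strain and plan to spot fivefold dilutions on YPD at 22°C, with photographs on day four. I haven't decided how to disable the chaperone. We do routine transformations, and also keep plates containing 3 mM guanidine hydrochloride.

Most people would worry that disabling Hsp104 could alter growth by curing a prion, but your strain has none to lose.

The real difficulty with those plates is that a single compound, at a habitual dose, would stand in for a single protein. Growth draws on many processes, and if the compound hinders two, the intended one is blamed for both. Amyloid researchers meet this with an inhibitor meant to stop protein clusters forming on fibrils. It also neutralises clusters made elsewhere, which then get assigned the wrong origin.

Guanidine has such an extra effect, and it happens to depend on temperature. At 30°C, 3 mM barely troubles wild type. At 22°C it slows or prevents colony formation, particularly in diluted spots, so you could wrongly declare Hsp104 essential in the cold.

Delete HSP104 and spot the deletion beside its parent at 22°C without drug. If you want a chemical test too, first try 0, 0.5, 1, 2 and 3 mM at your own temperature and dilutions, and check that a tolerated dose still cures a prion reporter strain. Credit a growth defect to Hsp104 only if the untreated deletion shows it too.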